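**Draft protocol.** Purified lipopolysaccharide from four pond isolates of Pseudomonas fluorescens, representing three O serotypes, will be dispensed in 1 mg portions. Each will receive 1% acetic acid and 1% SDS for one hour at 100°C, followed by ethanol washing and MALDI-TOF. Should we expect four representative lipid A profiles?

**Comments.** Different isolates get identical processing here, which penalises any whose requirements lie elsewhere. In cell-free protein synthesis, desalting the extract can similarly make a good energy source look poor, probably by removing molecules it needs. Your shared step is hydrolysis: a resistant isolate could yield a tidy but partial profile. Conditions sufficient for several strains can fail on another, so add these steps.

1. Silver-stain a gel of treated and untreated portions, including a strain known to cleave. The O-antigen ladder should disappear.
2. If it remains, try acid and SDS at 2% each, then 4%, sampling hourly for four hours.
3. Process each isolate under its mildest successful conditions.
4. After escalating, compare spectra with an independent preparation hydrolysed in 1 M acetic acid at 100°C for 1.5 to 4 hours.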